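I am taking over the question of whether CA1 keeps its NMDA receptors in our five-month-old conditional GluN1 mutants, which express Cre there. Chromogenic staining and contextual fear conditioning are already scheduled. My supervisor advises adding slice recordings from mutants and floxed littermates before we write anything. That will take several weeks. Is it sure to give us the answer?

Without recordings I could clear a badly affected region. Staining and memory look nearly normal in one line's adult CA1, with one probe, while roughly half the pyramidal cells lack detectable spontaneous NMDA currents.

Will recording reveal that kind of deficit? Yes, provided controls score positive. Whether it accurately counts deleted cells is unknown, since it has not been compared with an independent single-cell measure.

So I will record blind from several five-month-old animals of each genotype, at −77 mV in magnesium-free solution containing 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. An active cell is negative if 20 µM NBQX stops every event, and positive if slow events continue until I add 50 µM D-AP5.

I will stimulate negatives and controls with and without NBQX, leaving D-AP5 until last. An AMPA-only response, against NMDA responses in controls, supports loss. If controls are often negative, evoked currents become my measure.

I am taking the advice, and will report the negative fraction with confidence limits before anyone writes "spared".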